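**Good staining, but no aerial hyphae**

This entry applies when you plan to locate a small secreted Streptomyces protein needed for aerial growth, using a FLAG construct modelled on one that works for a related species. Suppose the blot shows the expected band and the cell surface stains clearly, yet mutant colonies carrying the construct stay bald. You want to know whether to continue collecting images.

**Suspect:** The tag has impaired the protein. In small secreted fungal proteins, a design that spares one ortholog can inactivate another without keeping it from its normal compartment. For a bacterial protein, assume that tolerance is unknown, whatever the relative or the staining suggests.

**Action:**

1. Plate about three independent fusion lines with the untagged complement, empty-vector mutant and wild type. Use the same host, signal peptide and regulatory sequences for the constructs. The deciding result is aerial growth with the untagged gene and none with the fusion. If both fail, troubleshoot the shared construct and host.
2. Compare tagged and untagged protein in culture supernatants. Address expression if the fusion is scarce.
3. If secretion is similar, the first thing to try is another tag, position or ortholog. Failure with FLAG does not rule out that site. Repeat step 1 for each redesign.
4. Set aside images from the bald lines. Resume with a fusion that restores aerial growth, include an untagged staining control, and compare its compartment with the native protein's on fraction blots with markers.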